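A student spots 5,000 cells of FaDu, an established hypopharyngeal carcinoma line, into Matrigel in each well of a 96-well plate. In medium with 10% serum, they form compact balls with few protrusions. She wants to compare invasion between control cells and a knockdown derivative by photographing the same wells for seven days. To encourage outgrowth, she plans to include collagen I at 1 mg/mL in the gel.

**1. When does collagen endanger a week of imaging?**

It does so when densely spotted tumour cultures contain their own fibroblasts, which pull on the fibres and can destroy the gel in about five days. Such cultures need pure Matrigel, with invasion driven by the medium.

**2. Does that apply here?**

No. FaDu is a carcinoma line grown here alone, so there are no fibroblasts to activate.

**3. How should she proceed?**

She should add the collagen as planned, use the same gel for both groups and compare their outgrowth through day seven.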